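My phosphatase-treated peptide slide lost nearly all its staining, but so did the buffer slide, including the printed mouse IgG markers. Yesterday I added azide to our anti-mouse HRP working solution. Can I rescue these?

Quite possibly, yes. Azide inhibits HRP and is your likeliest culprit. The printed mouse IgG needs only the secondary and substrate to give signal, so its loss points to failed detection. The peptides are probably fine, but you can't yet conclude anything about the phosphatase.

Keep both slides wet and wash them four times for five minutes in azide-free TBST. Discard the working solution and make a fresh dilution from untreated stock, since the exposed HRP may not fully recover.

Before using it, spot a microliter each of the old and fresh dilutions onto nitrocellulose, if you still have both, and add substrate. If only the fresh one responds, you have your answer. If neither does, replace the substrate, then suspect the conjugate stock.

Incubate both slides in fresh secondary for an hour, wash and develop together. Inactive conjugate may still occupy binding sites, so expect weaker signal. If the markers return but the buffer slide's peptides stay faint, repeat the primary and secondary on both. Failing that, strip and reprobe if the manufacturer allows it, or use new slides.

Trust the phosphatase result only once the buffer slide's peptides stain and the markers match across slides. In future, dilute HRP conjugates on the day.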